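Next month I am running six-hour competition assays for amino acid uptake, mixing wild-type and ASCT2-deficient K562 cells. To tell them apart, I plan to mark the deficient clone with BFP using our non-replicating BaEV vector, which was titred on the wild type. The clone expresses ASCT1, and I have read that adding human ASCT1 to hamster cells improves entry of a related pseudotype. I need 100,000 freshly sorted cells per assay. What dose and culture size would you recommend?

Use a tracking dye for a six-hour assay, or a VSV-G vector if you want a permanent label. Without ASCT2, your BaEV stock could be about a thousand times weaker than its titre suggests, because human ASCT1 alone supports very little entry. Neither good fusion nor results in hamster cells show otherwise. Hamster cells supply their own transporter subunits, which may cooperate with the human protein for some envelopes.

If you keep BaEV, check your own clone, as the evidence covers few cell backgrounds.

1. Give several doses to the clone, the wild type and, ideally, a knockout lacking both transporters, with identical handling.
2. Record about 100 positives per test sample and subtract background to obtain the fraction f.
3. Calculate r = −ln(1 − f)/MOI, and use f = 1 − exp(−r × MOI) only within your tested doses.
4. Size each sort as 100,000/(f × recovery). Supposing 0.2% positives and 50% recovery, each assay needs 100 million cells.

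Expanding one small sort would avoid that burden, but recheck receptor expression afterwards, since rare positives can be atypical.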